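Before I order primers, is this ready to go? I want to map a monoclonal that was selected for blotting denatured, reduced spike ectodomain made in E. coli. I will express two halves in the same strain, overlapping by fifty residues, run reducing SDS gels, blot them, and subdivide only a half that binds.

People often worry that SDS will destroy the epitope, but your antibody was selected on denatured protein. Your plan does let a large fragment rule out everything inside it, which is unsafe if the fragment can contain a site without presenting it. With folded, glycosylated spike, an antibody can miss S1 yet bind its N-terminal domain, possibly through altered exposure or glycan processing. Such work calls for testing every domain, then confirming glycan knockouts in intact antigen.

Your fragments, however, are unfolded and unglycosylated. The antibody reads a short linear stretch, and your overlap is long enough to keep that stretch whole in at least one half. Go ahead with the usual full-length control, subdivide the positive half, and look in the overlap if both bind.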